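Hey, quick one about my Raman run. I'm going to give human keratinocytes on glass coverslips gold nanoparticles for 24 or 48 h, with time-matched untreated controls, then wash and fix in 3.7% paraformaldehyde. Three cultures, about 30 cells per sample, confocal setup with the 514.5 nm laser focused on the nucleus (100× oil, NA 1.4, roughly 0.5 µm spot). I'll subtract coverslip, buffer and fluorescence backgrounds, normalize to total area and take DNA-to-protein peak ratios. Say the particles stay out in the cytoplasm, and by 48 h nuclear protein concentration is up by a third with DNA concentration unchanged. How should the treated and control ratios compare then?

Let's write the control ratio as D over P. Raman intensity scales with concentration in the focal volume, so the treated ratio becomes D over 1.33P, or three quarters of the control. Area normalization divides both peaks by the same number, so it drops out.

Now we draw the focus from the side, because there are membranes above and below the nucleus, and their lipids overlap protein bands near 1450 and 1660 cm⁻¹. With this confocal objective, we sample a depth of roughly a micrometre or two inside a nucleus a few micrometres thick. The membranes are only nanometres thick and should contribute little. Even if an unchanged lipid signal made up a fifth of the control's protein band, we would get 0.79 instead of 0.75. Lipid would have to dominate the band to hide the effect, and phenylalanine near 1003 cm⁻¹ largely avoids the overlap anyway.

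Could the gold enhance some peaks in treated cells only? That enhancement reaches just nanometres to tens of nanometres from a particle, and gold enhances poorly at 514.5 nm. With the particles in the cytoplasm and our spot in the nucleus, it should be negligible.

Then we have the glass, whose broad band near 1100 cm⁻¹ lies under the DNA phosphate peak. Confocal rejection and your subtraction should leave a small residue, and the sharp nucleic acid band near 785 cm⁻¹ is easier to measure against a local baseline.

So at 48 hours we expect the treated DNA-to-protein ratio to be about 25% lower than the time-matched control, with 785 over 1003 a sensible pair to use. The normalized DNA peaks will also look smaller because protein takes up more of the total area, even though no DNA has been lost.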